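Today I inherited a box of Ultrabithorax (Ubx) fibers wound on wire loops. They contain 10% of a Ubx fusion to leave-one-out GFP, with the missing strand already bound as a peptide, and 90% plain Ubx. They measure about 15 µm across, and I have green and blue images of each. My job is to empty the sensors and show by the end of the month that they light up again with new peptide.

My instinct is to use acid with little salt, so that repulsion pushes the peptide out. But what will the empty sensor touch when I neutralize it? Ubx is positive, and the vacated pocket is ringed with negative residues, which GFP's small net charge hides. They would probably stick together, leaving me with dark fibers that cannot rebind.

So I need salt present from the acid step through refolding. I will strip in 100 mM glycine-HCl, pH 2.0, then wash three times in 100 mM sodium phosphate, pH 8.0, with 1.25 M NaCl in every bath. The useful window is about 1.0–1.25 M. I cannot economize with 0.5 M, which screens too weakly, and 1.5 M would leave too much background.

Afterward, half the loops get 120 µM peptide overnight at 25°C in 100 mM phosphate and 0.5 M NaCl, pH 8.0. The others get only buffer. I will normalize green to diameter and blue fluorescence, then to untreated fibers. The blocking mechanism is only inferred, so I will rely on that control to tell me whether sensing has returned.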